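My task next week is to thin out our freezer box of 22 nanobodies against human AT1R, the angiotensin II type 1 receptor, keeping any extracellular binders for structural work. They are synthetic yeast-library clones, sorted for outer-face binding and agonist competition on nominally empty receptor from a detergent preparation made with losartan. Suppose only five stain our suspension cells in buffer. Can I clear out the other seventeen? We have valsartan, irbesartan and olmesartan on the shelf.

I can't clear them out on that evidence. AT1R clones from this kind of selection can need an antagonist in the pocket to bind the outer face, and those would be perfectly useful for structures.

I need to order losartan. Borrowing a relative from the shelf is no substitute, since a single changed group can abolish binding. Most drug-dependent clones here prefer losartan, though that could reflect its small size and have nothing to do with purification. Some need a drug they never saw, so my five conditions will be buffer, losartan, valsartan, olmesartan and angiotensin II.

Cells get 10 µM ligand in 50 µL for 30 minutes at 4 °C, then 50 µL of 500 nM nanobody for an hour. Washes and resuspension buffer get 5 µM ligand. I'll gate on receptor expression and run receptor-negative cells with each ligand.

For anything still dark, I'll check saturation and my positive control before trying more nanobody. Specific binders get titrated with and without drug, and the rest stay in the box as unassigned.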